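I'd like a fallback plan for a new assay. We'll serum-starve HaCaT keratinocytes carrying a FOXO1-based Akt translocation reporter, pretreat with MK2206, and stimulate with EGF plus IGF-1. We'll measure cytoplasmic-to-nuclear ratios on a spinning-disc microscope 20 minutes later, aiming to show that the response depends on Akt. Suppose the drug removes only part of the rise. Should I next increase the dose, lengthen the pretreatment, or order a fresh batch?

All three options assume that whatever signal remains comes from the drug's target. Yet you are sampling a downstream event minutes after activating receptors that feed many enzymes. Where several inputs can converge on one readout, even perfect inhibition of one leaves a remainder.

Your leftover export could be such a remainder. If so, you would underrate the inhibitor, and might push it to doses with off-target effects or abandon a usable assay.

The known case is starved MCF10A cells given EGF plus insulin, where the reporter becomes Akt-specific only after about an hour. With Akt fully blocked, the ratio goes up and then comes down to stay, whereas uninhibited cells remain high. Other kinases are probably responsible. Your cells and stimulus differ, so both the effect and its duration need checking.

I would therefore try a longer recording first. Follow unstimulated cells for six hours alongside stimulated cells pretreated with vehicle, MK2206 or, separately, ipatasertib. Blot sister wells for PRAS40 phosphorylation at 20 minutes. If the suspicion is right, both drugs should suppress that phosphorylation while the reporter still rises transiently. In that case, keep the lowest fully effective doses, and move your measurement to the period when both inhibited traces stay near baseline.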